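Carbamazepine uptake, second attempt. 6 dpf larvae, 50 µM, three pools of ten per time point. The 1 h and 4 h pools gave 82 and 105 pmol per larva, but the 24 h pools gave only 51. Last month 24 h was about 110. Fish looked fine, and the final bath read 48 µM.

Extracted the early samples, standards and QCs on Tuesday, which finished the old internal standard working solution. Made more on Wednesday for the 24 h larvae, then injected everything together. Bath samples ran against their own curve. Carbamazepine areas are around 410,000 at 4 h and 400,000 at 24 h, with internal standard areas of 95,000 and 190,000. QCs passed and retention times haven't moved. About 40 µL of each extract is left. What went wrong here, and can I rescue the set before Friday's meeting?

Wednesday's internal standard is almost certainly twice as concentrated as Tuesday's. Its area doubled while carbamazepine barely moved, and the QCs passed because they contained the old solution. The set should be recoverable.

1. Check Wednesday's dilution and spiking volume, since double the volume would look the same.
2. Prepare a fresh matrix curve and QCs with Wednesday's solution, spiked exactly as on Wednesday, and reinject the 24 h extracts alongside. Internal standard areas matching those extracts confirm the cause, and this curve gives your reportable values.
3. If the areas don't match and no spiking error is documented, repeat that time point.

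Expect about 102 pmol per larva, consistent with last month and a plateau by 4 h. If you can't reinject before Friday, present that as provisional.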